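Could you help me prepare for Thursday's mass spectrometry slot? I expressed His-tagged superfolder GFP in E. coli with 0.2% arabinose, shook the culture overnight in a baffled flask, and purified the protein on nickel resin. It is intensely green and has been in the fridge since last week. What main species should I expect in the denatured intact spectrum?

Each peak reports a chain plus its covalent modifications, and GFP loses about 20 Da when its own residues form the chromophore. Strong induction can leave biliverdin-binding proteins mostly empty, probably because synthesis outruns the pigment supply. Your protein needs only oxygen and time to mature, and it has had both, so there is no reason to titrate arabinose or add pigment. Calculate the sequence mass, allow for any removal of the initial methionine, and subtract 20 Da. Expect one dominant species there, and run the sample as usual.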